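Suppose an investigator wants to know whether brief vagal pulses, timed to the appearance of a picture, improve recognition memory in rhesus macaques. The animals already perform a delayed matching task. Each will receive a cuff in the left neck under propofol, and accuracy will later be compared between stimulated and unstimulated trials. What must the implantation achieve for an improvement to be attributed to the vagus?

The cuff must exclude the sympathetic trunk, which runs beside the rhesus left vagus and sometimes merges with it. Wrapping the bundle as found can stimulate both, confounding any memory effect, and on slender evidence may raise heart rate. Trace and separate the trunk first, opening the shared sheath only if the nerves are merged, and keep it outside every coil. During surgery under propofol, expect 30-second trains to slow breathing from about 1 mA with little cardiac change. If heart rate climbs, inspect, reseat and retest the cuff before committing the animal to the memory study.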